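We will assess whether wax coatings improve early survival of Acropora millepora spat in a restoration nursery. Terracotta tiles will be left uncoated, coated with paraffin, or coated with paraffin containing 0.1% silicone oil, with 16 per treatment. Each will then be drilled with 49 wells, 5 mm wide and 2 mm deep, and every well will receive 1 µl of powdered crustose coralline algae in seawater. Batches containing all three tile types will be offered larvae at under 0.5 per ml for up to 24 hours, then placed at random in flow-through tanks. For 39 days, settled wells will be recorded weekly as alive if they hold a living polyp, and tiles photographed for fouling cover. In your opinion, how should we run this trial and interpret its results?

Wax could deter larval attachment, leaving too few spat to compare. Here, however, drilling follows coating, so each well exposes terracotta and receives the same coralline algal cue. Settlement should therefore be adequate on all three tile types. The bare wells can still foul, but they are small, and the surrounding wax should limit encroaching algae.

Scoring wells could also mislead, because a well holding several spat has more chances to remain alive. This would require a consistent difference in starting numbers between treatments. Low larval density, identical cues and mixed batches make a large imbalance unlikely, and an initial count will show any that occurs.

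The trial can run as planned. Map settled wells and count their spat at transfer, then analyse weekly losses with a discrete-time survival model accounting for tile, batch and tank. Report the outcome as survival of settled wells, comparing each wax with uncoated tiles and then the two waxes with each other. The likeliest result is less fouling and better survival on waxed tiles, with any additional silicone benefit smaller. That would support waxing for the first 39 nursery days, with reduced fouling as the probable mechanism, while leaving survival after outplanting untested.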